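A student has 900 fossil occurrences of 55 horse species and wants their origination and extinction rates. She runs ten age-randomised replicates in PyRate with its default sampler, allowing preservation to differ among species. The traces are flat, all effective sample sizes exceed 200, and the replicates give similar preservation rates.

**How do such records arise?** Animals are buried, fossilised and collected at rates that differ among species. PyRate's -mG option describes that variation with a Gamma distribution.

**When can that option make stable traces misleading?** On datasets with thousands of taxa, pairing it with Gibbs sampling can cause false convergence, with steady-looking replicates reaching very different preservation rates.

**Should she change anything?** No. Her 55 species were analysed with the default Metropolis-Hastings sampler, and her runs converge and agree. She should keep -mG, pool the replicates after burn-in, and report the rates as usual.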